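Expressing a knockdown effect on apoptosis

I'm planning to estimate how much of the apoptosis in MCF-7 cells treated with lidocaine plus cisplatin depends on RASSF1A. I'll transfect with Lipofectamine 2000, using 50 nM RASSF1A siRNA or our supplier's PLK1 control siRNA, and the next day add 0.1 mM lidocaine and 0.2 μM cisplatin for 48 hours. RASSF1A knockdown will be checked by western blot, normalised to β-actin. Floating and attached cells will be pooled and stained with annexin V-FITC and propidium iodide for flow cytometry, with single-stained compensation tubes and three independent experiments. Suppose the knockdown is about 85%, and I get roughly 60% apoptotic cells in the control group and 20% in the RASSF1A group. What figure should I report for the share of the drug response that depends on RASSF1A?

The tempting calculation is (60 − 20)/60, or about 67%, but this assumes that the control siRNA has no effect on apoptosis itself. PLK1 siRNA does not meet that condition. Suppliers sell it as a positive control for transfection because losing PLK1 arrests dividing cells in mitosis and kills them. At 50 nM, over the roughly 72 hours between transfection and harvest, it should cause substantial death in MCF-7 cells without either drug.

Your 60% therefore combines PLK1 depletion, the drugs and any interaction between them. The whole 40-point gap could arise even if RASSF1A played no part, for instance if the drugs and transfection gave 20% apoptosis in both groups and PLK1 loss supplied the rest. The western blot confirms the knockdown but cannot separate these contributions.

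Use a non-targeting siRNA at 50 nM instead, and run both it and the RASSF1A siRNA with drugs and with vehicle. For each siRNA, subtract the vehicle value from the drug-treated value. The dependent share is then 1 − (drug-induced increase with RASSF1A siRNA ÷ drug-induced increase with non-targeting siRNA). Calculate it for each independent experiment, ideally confirming it with a second RASSF1A sequence.

There is no valid figure to report from the design as written. Replace the PLK1 control and add the vehicle groups before you estimate the share.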